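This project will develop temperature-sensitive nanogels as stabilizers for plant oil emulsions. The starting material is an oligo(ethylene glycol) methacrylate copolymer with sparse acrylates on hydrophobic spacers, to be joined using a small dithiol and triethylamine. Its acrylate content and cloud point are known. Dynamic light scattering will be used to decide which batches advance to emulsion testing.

Batches will be prepared by combining polymer (0.5 mg/mL), dithiol (0.5 mol per mol of acrylate) and catalytic amine in tetrahydrofuran, then promptly dripping this into three volumes of stirred deionized water at 70 °C. Heating will continue for two hours, vented in a hood. All-aqueous preparation is excluded because it can produce similarly small but effectively uncrosslinked aggregates, probably by leaving reagents outside. Since transfer between copolymers is unverified, size and intensity will be recorded hot, below the cloud point and reheated. Only batches that persist and swell reversibly will advance.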